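A half-altered molecule can work worse than a thoroughly altered one, because what is left behind gets in the way. Structural biologists meet this when paring an RNA down to its core. Middling fragments can fold wrongly while shorter ones regain the natural shape, probably because strands that have lost their partners pair elsewhere until they too are cut away.

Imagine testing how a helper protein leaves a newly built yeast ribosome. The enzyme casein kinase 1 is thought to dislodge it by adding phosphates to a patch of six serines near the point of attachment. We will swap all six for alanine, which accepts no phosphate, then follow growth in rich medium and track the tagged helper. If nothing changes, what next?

Jumping straight to the most extensive alteration skips the middle of the series, where leftovers could cause trouble. The six-swap helper resembles the short, well-behaved RNA, although the chemistry differs. Its health could persuade us that the phosphates do nothing. And whereas RNA researchers press on past their failing intermediates, we need to go looking for ours.

Changing every serine can abolish a defect seen when only some are changed, probably because the helper loses its grip and leaves without prompting. The evidence is limited to one protein, but the precaution is best taken on day one. Alongside the full mutant, change just the enzyme's likeliest targets, serines spaced three residues apart, and overlapping pairs of those. Spin cell extracts through sugar gradients, and follow up whichever version stays most firmly with the unfinished ribosomes.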